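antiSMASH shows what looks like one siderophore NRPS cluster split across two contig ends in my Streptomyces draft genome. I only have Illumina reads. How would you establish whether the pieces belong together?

I'd PCR across the gap and Sanger sequence the product. First, open the assembly graph in Bandage to see whether the ends connect, and look for read pairs bridging them. NRPS repeats often break assemblies, so treat links as provisional. Aligning both contigs to a relative's intact cluster from ClusterBlast should suggest orientation and gap size.

Design outward-facing primers in unique sequence, clear of repeated domains. Use a long-range polymerase with GC buffer and 3 to 5% DMSO, and include a control amplicon within one contig. A single product reading into both flanks confirms the join.

A failed PCR proves little at this GC content. In that case, or if the gap exceeds about 5 kb, outsource Nanopore sequencing and polish with your Illumina reads, which often costs less than repeated PCRs.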